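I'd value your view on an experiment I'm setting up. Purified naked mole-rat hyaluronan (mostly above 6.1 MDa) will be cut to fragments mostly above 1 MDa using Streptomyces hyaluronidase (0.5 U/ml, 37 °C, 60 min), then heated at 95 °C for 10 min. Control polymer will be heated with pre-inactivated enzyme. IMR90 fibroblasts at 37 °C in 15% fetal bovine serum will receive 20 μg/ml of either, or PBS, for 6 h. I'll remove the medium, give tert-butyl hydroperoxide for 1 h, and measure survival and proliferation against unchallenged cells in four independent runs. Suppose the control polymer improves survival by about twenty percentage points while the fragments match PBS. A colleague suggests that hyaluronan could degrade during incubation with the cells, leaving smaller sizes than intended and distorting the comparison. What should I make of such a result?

I'd start by asking what could cut the polymer during those six hours. Serum contains hyaluronidase, but that enzyme works best at acidic pH and has little activity in culture medium. Fibroblasts also turn over hyaluronan, but I'd expect a monolayer to process only a small share of a 20 μg/ml pool in that time. The peroxide could promote chain scission, but it arrives after the medium has been removed.

Then I'd ask what degradation would do to the comparison. Long chains present more bonds per molecule, so random cutting pulls the two size distributions together, which would tend to shrink a difference in protection. To mislead you, it would have to reduce the fragments to inactive pieces while sparing enough of the control to protect. With the same cells and serum in both arms, that would take far more cutting than I expect here.

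I also wonder about the heating step, since it could shorten the polymer or leave a little enzyme active in the digest. Both preparations are heated, though, and the control still protects, so heat damage cannot explain the difference. Residual enzyme could make the fragments smaller than intended, but ten minutes at 95 °C should leave little activity, and the loss of protection would still result from shortening hyaluronan. Running a gel on both preparations after incubation would confirm the sizes you quote.

I would read the result as good evidence that protection depends on polymer length. The two arms share their source, mass dose, enzyme protein and heating, so selective cleavage is the meaningful difference. At 20 μg/ml, the very long polymer improves IMR90 survival by about twenty points, and cutting it to fragments mostly above 1 MDa removes that benefit. This does not locate an exact size threshold, but your colleague's concern is unlikely to change the conclusion.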